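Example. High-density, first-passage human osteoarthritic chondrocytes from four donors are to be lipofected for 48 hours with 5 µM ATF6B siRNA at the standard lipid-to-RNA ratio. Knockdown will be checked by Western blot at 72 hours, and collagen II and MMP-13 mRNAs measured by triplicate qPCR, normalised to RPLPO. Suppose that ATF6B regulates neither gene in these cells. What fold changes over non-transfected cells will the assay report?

If ATF6B regulates neither gene, I'd get fold changes of one provided that silencing were the only difference between the wells. The comparison is with non-transfected cells, though, so everything the transfection does ends up in the ratio.

I'll follow the dose first. Lipofection normally uses roughly 10–50 nM siRNA, so 5 µM is about 100–500 times that, or around 65 µg of RNA per millilitre. Keeping the standard ratio raises the cationic lipid by the same factor, and it stays on for 48 hours. High density and matrix may give some protection, but hardly a hundredfold. I expect membrane damage and substantial cell loss. The siRNA that gets inside can also trigger innate RNA sensors, compete for the silencing machinery and repress unintended transcripts.

Next I follow the messages. Stressed or inflamed chondrocytes generally turn down collagen II and often turn up MMP-13. Dead and detached cells leave with the medium, taking their RNA with them, so I extract only from injured survivors. RPLPO corrects for how much RNA I recover, but it cannot correct for their altered state, and it may shift itself. Triplicate qPCR will measure that distortion precisely, while the Western could show real knockdown without revealing the problem.

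So I don't expect the assay to report 1.0. My best prediction is collagen II well below one, roughly severalfold down, and MMP-13 displaced too, probably upwards, although severe toxicity could lower it or leave too little RNA to measure. The sizes can't be known without running it, and none of the change would be due to ATF6B. I'd check whether 5 µM was really the stock concentration, titrate around 10–50 nM with correspondingly less lipid, check viability, and compare against dose-matched non-targeting siRNA, with a lipid-only well alongside. Against that siRNA control, both genes should come out near one.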